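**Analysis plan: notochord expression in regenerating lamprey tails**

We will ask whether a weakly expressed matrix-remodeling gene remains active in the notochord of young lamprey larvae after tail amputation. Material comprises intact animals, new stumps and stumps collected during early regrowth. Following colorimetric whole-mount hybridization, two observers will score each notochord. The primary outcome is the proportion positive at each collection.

Scoring will begin only after staining has been calibrated on stumps with closed wounds. An exposed notochord takes up reagents more readily, so calibration on new stumps could turn healing into an apparent fall in expression.

The pilot will use proteinase K for 15 minutes (initially 10 µg/mL, room temperature), washes of 10 minutes each in PBS with 0.2% Tween, and about 24 hours of BM Purple with levamisole. These values have only qualitative support from Xenopus and may need adjustment for lamprey. Acceptance requires specific staining of a sealed notochord, using a known marker if necessary, with undamaged regenerating tissue and pale sense controls. Saturation of new stumps, our positive controls, will not end development.

Blank specimens will be recorded as "not detected." We will claim loss only if hybridization performed on sections agrees. Intact larvae cut after fixation will provide the baseline, and antisense-specific signal in them will count as expression before injury. Intensity will not be analyzed across collections, because permeability may remain unequal.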